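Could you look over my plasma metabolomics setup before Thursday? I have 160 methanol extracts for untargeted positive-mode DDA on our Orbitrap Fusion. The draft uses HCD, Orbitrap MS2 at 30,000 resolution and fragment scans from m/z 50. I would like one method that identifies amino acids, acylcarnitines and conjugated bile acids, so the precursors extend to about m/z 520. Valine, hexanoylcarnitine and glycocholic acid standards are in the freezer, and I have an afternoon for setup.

Change the fixed first mass to m/z 85. The Fusion's useful HCD range ends at roughly five times the starting value, so your draft favors ions below 250. Bile acids would lose much of the heavy fragment signal that identifies them. Starting at 85 moves that soft boundary to about 425.

Spend your afternoon confirming this, since not every lab sees the effect.

1. Acquire all three standards starting at 50, 70, 85 and 100. Keep collision energy, AGC target and maximum injection time identical.

2. Read absolute intensities, especially for glycocholic acid's surviving precursor and water losses. Anything that returns at a higher start was being lost to the scan range. Keep the lowest start that preserves those you need.

3. Add a scan from 50 for precursors under 250, and check that it captures valine's m/z 72 fragment, which the main scan now excludes.

4. Tune energy last, beginning with stepped normalized values of 10, 30 and 50%.

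When comparing against references, examine the bile acid separately. Good small-molecule matches can conceal this problem.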